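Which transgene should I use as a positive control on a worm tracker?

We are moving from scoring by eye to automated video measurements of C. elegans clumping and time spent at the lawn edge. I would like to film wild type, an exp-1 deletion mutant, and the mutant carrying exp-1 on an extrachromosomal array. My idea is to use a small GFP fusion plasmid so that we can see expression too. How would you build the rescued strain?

Co-inject the fosmids WRM0620bF02 and WRM066cE09 at 10 ng/µL each, with Pelt-2::GFP at 4.5 ng/µL as the marker. That mixture gives effective, consistent rescue of aggregation and bordering in the exp-1 deletion mutant, and those are the behaviors your camera will measure.

The small fusion is a poor choice of control. A compact GFP-tagged exp-1 construct lacking the downstream interval where the social variant maps fails to rescue. Either fosmid alone is also ineffective. With one of those strains, you could spend weeks adjusting a tracker that was correctly reporting mutant behavior.

Together the clones cover 70 kb, including 26 kb upstream and 40 kb downstream of the gene. They also supply extra neighboring genes and twice the fosmid DNA of one clone, so their success cannot be assigned to length alone. Copy the entire recipe before changing any part of it.

Establish at least three independent lines, use the green intestine to pick carriers, and film them alongside your wild-type and mutant plates.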